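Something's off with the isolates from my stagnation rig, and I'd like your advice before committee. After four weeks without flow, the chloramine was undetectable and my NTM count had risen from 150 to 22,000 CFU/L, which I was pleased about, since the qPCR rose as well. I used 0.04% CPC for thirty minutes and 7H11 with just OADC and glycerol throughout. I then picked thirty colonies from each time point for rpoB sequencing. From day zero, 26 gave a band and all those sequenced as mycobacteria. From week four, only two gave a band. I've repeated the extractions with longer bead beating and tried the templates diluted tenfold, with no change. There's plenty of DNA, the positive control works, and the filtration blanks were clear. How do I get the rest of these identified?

My best bet is that most of the week-four colonies aren't mycobacteria. Once the chloramine disappeared, other bacteria could multiply enough for some to survive CPC, and your 7H11 has no antibiotics to hold them back. That would explain plentiful DNA with no mycobacterial rpoB band, and your repeats make poor lysis and inhibition unlikely.

Acid-fast stain all 28 failures today, alongside a confirmed day-zero isolate. Then run universal 16S PCR with 27F and 1492R on your existing extracts, annealing at about 55°C for 30 cycles, and Sanger sequence the products. That should give you genera within a week.

- If they aren't acid-fast, they are probably background survivors, and 16S will name them. Weak or partial staining can indicate relatives such as Gordonia or Rhodococcus.
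- If they are acid-fast and 16S says Mycobacterium, stagnation may have selected a strain that your rpoB primers miss. Sequence hsp65 with Tb11 and Tb12, or use MALDI-TOF.
- If the traces are mixed or 16S fails, restreak and re-extract, checking the smear for yeasts.

Hold off presenting 22,000 CFU/L as NTM. If only two in thirty are mycobacteria and your picks were representative, the estimate is about 1,500 CFU/L, against 130 at day zero. That still suggests a rise, but with only two positives the 95% interval is roughly 200 to 5,000, and competitors may have masked more NTM. Your qPCR is independent support, provided it is specific for Mycobacterium, though it also detects dead cells and cannot tell you what those colonies are. For committee, show it alongside presumptive and confirmed counts.

Keep any week-four plates incubating for up to eight weeks and look for small, late colonies, since early picking favours background organisms. For the next run, compare your current medium with 7H11 plus PANTA, or NTM Elite agar without CPC, using several volumes and staining each colony type before counting. Add a heterotrophic plate count at each time point, since rising background warns you that CPC may no longer be enough. I wouldn't raise the CPC concentration, as you would lose more mycobacteria too.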